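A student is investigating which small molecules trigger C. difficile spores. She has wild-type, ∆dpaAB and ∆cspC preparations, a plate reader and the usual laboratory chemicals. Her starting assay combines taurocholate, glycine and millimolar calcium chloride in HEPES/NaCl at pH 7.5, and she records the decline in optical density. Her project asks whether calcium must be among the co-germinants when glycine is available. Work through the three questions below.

Question 1. How should she prepare the minus-calcium wells, and why?

Answer. She should put 0.2% taurocholate and 50 mM glycine in ordinary buffer, add no calcium, and compare this with wells given millimolar CaCl2. The background calcium must stay. Germination appears to depend on low-micromolar amounts, roughly a thousandfold below those at which calcium works as the sole co-germinant. Thorough removal would halt the process and falsely suggest an essential signal. She should therefore avoid EGTA here, and also Chelex, whose effect is untested. She needs the ∆dpaAB spores because wild-type spores supply their neighbors with stimulating amounts of calcium.

Question 2. Suppose those wells lose only about a tenth of their OD600 in an hour. Is that a negative?

Answer. It may well be real germination. These spores lose only about a third when fully germinated, against half for wild type, and require around four times as much glycine. She should measure settling with ∆cspC, include 1% taurocholate with 10 mM glycine as a stronger condition, and look for pro-SleC cleavage or darkening by time-lapse phase contrast. A confirmed response shows that the calcium signal is dispensable. It does not establish calcium independence, since traces remain from the reagents or spores.

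Question 3. How can she find out whether those traces matter?

Answer. In another set of wells, she should titrate EGTA from zero to 50 µM, concentrating on 2–10 µM. She then takes the lowest dose that largely prevents germination. If that is 5 µM, she compares no addition, 5 µM EGTA, 5 µM CaCl2, and both together. A distinct trace requirement is supported when EGTA inhibits, matched calcium at least partly rescues, and calcium alone gives no boost. A boost would mean that this dose cannot separate the roles. The cofactor explanation remains tentative because no target has been found and EGTA binds additional metals. Another strain or buffer would need its own titration.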